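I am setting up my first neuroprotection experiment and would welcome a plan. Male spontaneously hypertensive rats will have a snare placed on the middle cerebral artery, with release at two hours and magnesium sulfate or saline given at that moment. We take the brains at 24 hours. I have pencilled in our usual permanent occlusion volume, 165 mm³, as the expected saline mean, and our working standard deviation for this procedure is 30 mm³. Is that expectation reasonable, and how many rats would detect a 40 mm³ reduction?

Yes, your expectation is reasonable. Borrowing the permanent value becomes misleading when the artery is reopened late. In this strain, release at six hours can produce 24-hour infarcts about 50 percent larger than permanent ones, although release at two to four hours gives about the permanent volume. You release at two hours, so you can plan in the ordinary way.

1. Keep 165 mm³ as the planning mean. It needs no upward adjustment.

2. Calculate group size as 16 × (SD / difference)² + 1, which provides about 80 percent power at a two-sided 5 percent level. With your figures, 16 × (30 / 40)² + 1 comes to 10 rats per group. Add enough to cover your usual exclusions.

3. Randomize the rats to magnesium or saline, and keep the surgeon and the person tracing slices unaware of the assignments. Release both groups on the same schedule, and confirm under the microscope that each artery refills.

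4. Give both groups the same anesthesia and access to food. Take a glucose reading before release, since fasted animals that eat after the first operation will run higher.

5. Harvest all brains 24 hours after tightening the snare. For each slice, subtract the surviving ipsilateral area from the contralateral hemisphere area and multiply by thickness, then add the slices together. Give the contralateral to ipsilateral hemisphere ratio separately as your measure of swelling.

6. Compare the magnesium mean with the measured saline mean, and report the difference with a confidence interval. Describe it as an effect at one day, since this design does not measure long-term outcome.

The time course comes from limited data and is not the same in all laboratories, so check your saline animals against your permanent occlusion records once the code is broken. Nothing in your schedule calls for a redesign.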